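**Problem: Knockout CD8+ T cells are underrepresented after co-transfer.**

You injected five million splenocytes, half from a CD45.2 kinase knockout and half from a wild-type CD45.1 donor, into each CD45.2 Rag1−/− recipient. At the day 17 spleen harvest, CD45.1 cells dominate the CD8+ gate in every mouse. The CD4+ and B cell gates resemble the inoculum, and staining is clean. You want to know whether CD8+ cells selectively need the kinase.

**Possible cause:** Even with two wild-type donors, CD45.1 CD8+ cells can gain a reproducible two- to tenfold lead in these hosts while other lineages remain balanced. Your CD4+ and B cells therefore cannot serve as controls.

**Remedy:** Rerun with a parallel group in which wild-type CD45.2 littermates replace the knockout, keeping everything else identical. For each mouse, divide the final CD8+ CD45.2/CD45.1 ratio by its input value and take log2. Report the knockout mean minus the control mean, with a confidence interval. This bias is variable and thinly documented, so measure it every time.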